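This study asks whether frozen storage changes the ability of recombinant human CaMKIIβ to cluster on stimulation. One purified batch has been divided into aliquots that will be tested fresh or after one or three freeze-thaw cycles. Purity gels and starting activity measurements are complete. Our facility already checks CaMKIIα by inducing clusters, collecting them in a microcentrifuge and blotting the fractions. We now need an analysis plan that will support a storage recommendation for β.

The primary outcome will be the induced increase in pelleting at 100,000 × g. The 16,000 × g spin suitable for α leaves most β clusters in the supernatant, probably because they are smaller or less dense. With that spin, even fresh β could appear unresponsive, leaving no signal against which to judge storage damage. Some free holoenzyme may sediment at the higher force, but controls will measure this. Clusters that never reach the pellet cannot be restored by calculation.

1. Each aliquot will be cleared at 100,000 × g for 45 min at 4 °C so that existing aggregates are not counted later. We will then measure the remaining protein concentration.
2. Induced reactions will contain 0.5 µM kinase, 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2 in low-salt buffer at pH 6.4. They will stand for 5 min at room temperature.
3. Each storage group will have its own control at pH 7.4, containing EGTA and lacking calcium, calmodulin and ADP.
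4. Equal volumes will be centrifuged at 100,000 × g for 30 min at 4 °C.
5. Parallel reactions will be spun at 16,000 × g, with α included to verify the induction reagents. Its response will not establish that this force collects β.
6. We will quantify the pellet (P) and supernatant (S), calculate P/(P + S), and report induced and control fractions together with their ratio.

Stored β will be judged against fresh β, since this isoform normally responds less than α. An increase at both forces will indicate large clusters, while one confined to the higher force will suggest smaller or looser ones.

The chosen force is a working condition that has not been optimized. If controls mostly pellet in our rotor, we will recheck the stock and try a shorter run before comparing groups.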